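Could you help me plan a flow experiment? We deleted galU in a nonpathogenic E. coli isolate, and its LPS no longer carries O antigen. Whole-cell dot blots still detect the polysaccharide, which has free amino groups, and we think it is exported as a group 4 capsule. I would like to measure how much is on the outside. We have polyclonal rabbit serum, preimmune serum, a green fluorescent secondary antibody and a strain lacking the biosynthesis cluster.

Your fluorescence will come from whatever polymer remains on each cell after repeated spins and incubations. Yours has no LPS anchor and probably detaches easily, so live cells may look dim and differ between preparations. The most important step is to fix before washing or staining. Although formaldehyde reacts with amino groups, polyclonal binding can survive, and that reaction probably locks the capsule in place.

1. Start cultures at OD600 0.05 from an overnight and harvest at 0.5, around 2.5 × 10^8 cells/mL.
2. Collect the cells with a single gentle spin. Do not wash them.
3. Suspend them at 2 × 10^7 cells/mL in PBS with 0.5% formalin, or about 0.2% formaldehyde from 37% stock. Exclude BSA, glycine and Tris, which compete for fixative.
4. Keep them moving overnight at room temperature.
5. Wash away the formalin and add antiserum for one hour at 4°C. Try dilutions from 1:500 to 1:10,000, and use whichever best distinguishes your mutant from the cluster deletion.
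6. Wash with PBS containing 1% BSA and apply the secondary for one hour on ice.
7. Wash again, post-fix for 20 minutes on ice with 4% formalin in PBS, and acquire. This late fixation cannot replace the first.
8. Subtract the secondary-only mean fluorescence from the stained mean.

The approach rests on one polymer and the best fixation time is unknown, so begin by dividing several independent cultures between live and fixed staining. Give both arms the deletion strain and preimmune serum. Adopt fixation if the specific signal becomes higher and more consistent while the controls remain negative, and shorten it if the signal drops.

You can look for shed polymer by dot-blotting the washes. Since the periplasm also holds polymer, confirm that an antibody against a periplasmic protein cannot enter your fixed cells. Faint live staining alone would never show that the capsule is missing.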